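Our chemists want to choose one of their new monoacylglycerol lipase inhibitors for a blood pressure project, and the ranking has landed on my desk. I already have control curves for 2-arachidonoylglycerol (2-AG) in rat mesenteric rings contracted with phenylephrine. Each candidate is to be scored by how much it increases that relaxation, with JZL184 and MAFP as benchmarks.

Screening everything at 10 µM could crown whichever compound relaxes arteries best by itself. Even my benchmarks may do that at micromolar levels, so I will apply 300 nM JZL184 or 30 nM MAFP for 40 minutes, enough for these covalent inhibitors to enhance 2-AG responses. Their exact ceilings are uncertain, and the candidates' are unknown. Every compound therefore gets a full-length run without 2-AG in contracted rings, alongside vehicle. I will dilute any that reduces tone, and score enhancement only at concentrations that pass.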